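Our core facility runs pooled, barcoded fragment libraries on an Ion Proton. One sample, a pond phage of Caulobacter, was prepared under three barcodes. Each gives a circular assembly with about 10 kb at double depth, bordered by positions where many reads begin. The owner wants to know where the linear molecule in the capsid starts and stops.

Begin with the molecule. It carries two repeat copies, which the assembler merges, so depth doubles. Fragmentation scatters internal breaks, whereas every molecule shares its natural ends, so read edges accumulate there.

Now suppose preparation loses a bases from the left tip and b from the right. Each pile-up moves inward by that amount, and so does its depth step. Therefore:

Observed repeat length = true length − a − b.

Neither loss changes the distance between peak and step, and all three barcodes may share the losses, so agreement cannot measure them. Nor does a = 0 imply b = 0. The observed length is thus a likely minimum between approximate ends. Ion Torrent libraries can fall about 75 bp short at an end, although evidence is sparse and this workflow may differ.

Measuring a and b requires bypassing the library. Sanger-sequence virion DNA outward from primers 150–250 bp inside each boundary. The terminal copy runs out while the internal copy continues, so the signal roughly halves after an untemplated A. Take the base before that A at each end and recompute the length.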